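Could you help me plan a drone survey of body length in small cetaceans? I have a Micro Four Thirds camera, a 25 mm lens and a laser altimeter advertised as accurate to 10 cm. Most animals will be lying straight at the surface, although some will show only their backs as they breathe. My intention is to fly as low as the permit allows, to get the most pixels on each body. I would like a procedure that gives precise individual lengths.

Plan on about 45 m. With your equipment, lengths of straight animals should be roughly two to three times more precise from 40–50 m than from around 16 m, while average accuracy changes little.

The reason is that length equals pixel count × pixel pitch × height / focal length. Over water, tilt and faulty returns can turn your advertised 10 cm into an effective 30–40 cm. On a low flight, that matters far more than the extra pixels help.

This guidance comes from limited evidence, and the height error is inferred, so tune it to your aircraft.

1. Calibrate the lens, then photograph an animal-sized floating target of known length at several heights, making repeated, separate hovers at each.
2. Smooth spurious values from the laser log. If the laser is fixed to the airframe, correct for tilt.
3. Compute (measured − true)/true for each hover. At each height, the mean is your bias and the standard deviation is your CV.
4. Mark the same pictures several times to find k, your marking error in pixels.
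5. Fit CV² = (s/H)² + (kpH/(fL))² + c², where H is height, p is pixel pitch in your recording mode, f is focal length and L is length, all in metres. Let the data determine height error s and the height-independent term c. Substituting the advertised accuracy for s could nearly halve your chosen height.
6. Work near H = √(Lfs/(kp)), staying within heights you have tested and may legally use. A wider lens, smaller animals or better altimetry will lower it.
7. Make new flights to check bias and spread, and make sure you can still see the landmarks.

For animals showing only their backs, measure from blowhole to dorsal fin and convert to total length with a regression suited to your population, since a fixed ratio tends to be more biased. Expect scatter of several percent and a less certain gain from height, because arching and indistinct landmarks matter more.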